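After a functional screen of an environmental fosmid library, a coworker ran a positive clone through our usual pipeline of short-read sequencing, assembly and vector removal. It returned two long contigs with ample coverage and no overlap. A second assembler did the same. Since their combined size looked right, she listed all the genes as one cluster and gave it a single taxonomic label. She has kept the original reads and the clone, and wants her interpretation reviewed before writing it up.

Changing assemblers does not test the weak point, which is the assumption of one insert. A fosmid can be a ring of vector, first insert, vector and second insert. Any short-read assembler is liable to collapse the identical vectors, after which the pipeline deletes the clue. Her cluster could combine distant loci or different species.

Nor is size a safeguard. Packaging admits about 38 to 52 kb including all backbones. For instance, 31 kb of cloned DNA fits with either one or two copies of an 8 kb vector. Double constructs are known to occur, though their prevalence is not established. I recommend these steps.

1. Make sure the DNA comes from a restreaked colony, then inspect reads that still contain vector. An interrupted insert meets vector at two contig ends, while two inserts meet it at four. Without restreaking, four could simply mean two clones.
2. Calculate median depth over the vector divided by median depth over the contigs. A value near two hints at a second backbone, and a value near one hints at a single copy. Uneven coverage can mislead, and the calculation fails for unbarcoded pools. Like the junction count, it is an untested expectation that needs the confirmation below.
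3. Above all, reconstruct the complete circle from long reads with vector removal switched off. Accept it only when individual reads pass through each full backbone and reach unique DNA on both sides.
4. Verify the structure using an enzyme with a single site in the backbone and no others. One fragment indicates a conventional clone, and two indicate a double construct. Their total should equal the assembled length.

She can keep the single-insert interpretation if reads or a sequenced amplicon link the contigs with no vector between them. If backbones separate them, each needs its own annotation and taxonomy, and genes at the boundaries may be incomplete. She should then subclone or express candidates, since the screened activity could come from either insert. Neither outcome undermines gene order within a contig.

Anything written before then should describe two contigs, state both possible structures and leave their linkage in the source DNA open.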